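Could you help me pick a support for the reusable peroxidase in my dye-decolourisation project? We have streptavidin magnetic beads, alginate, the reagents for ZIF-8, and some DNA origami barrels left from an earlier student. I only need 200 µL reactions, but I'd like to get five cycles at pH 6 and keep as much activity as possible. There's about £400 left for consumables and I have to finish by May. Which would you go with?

I'd go with the streptavidin magnetic beads and biotinylated HRP. Attachment is gentle, holds at pH 6, and lets you recover the enzyme from 200 µL with little loss. Ready-made biotin-HRP should fit comfortably in your budget, or you can label your own peroxidase with NHS-biotin.

Start with 50 to 100 µg of beads per reaction and about 1 µg of enzyme. Bind for 30 minutes with rotation, then wash three times in azide-free buffer with 0.02% Tween 20. Run in 50 mM MES at pH 6 with roughly 50 µM dye and 100 µM peroxide, keeping the beads suspended. Read the supernatant after magnetic separation, and wash between cycles without letting them dry.

Peroxide damage and product fouling are the likeliest limits on reuse, so add peroxide in small portions and wash promptly. Include enzyme-free beads with peroxide, because adsorbed dye looks like decolourisation, and a no-peroxide control. Check first that free enzyme attacks your dye, as some need a mediator.

Alginate is the cheap fallback if you scale up, though HRP leaks out unless crosslinked first. ZIF-8 tends to degrade at pH 6, especially in phosphate or citrate, and the origami barrels would need their own recovery method. HRP-loaded origami can also be much less or much more active than free enzyme, so you'd have to compare the two with your dye at pH 6 before relying on the barrels. With the beads, try five cycles in triplicate early, using a fixed reaction time short of complete decolourisation so that activity loss shows.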